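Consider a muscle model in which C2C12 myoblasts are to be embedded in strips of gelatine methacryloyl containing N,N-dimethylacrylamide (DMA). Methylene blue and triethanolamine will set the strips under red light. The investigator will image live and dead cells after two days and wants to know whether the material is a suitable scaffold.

Viability counts record injury during casting as well as life in the finished scaffold, so routine curing can make a good material look poor. DMA kills NIH-3T3 fibroblasts, which survive better when cured cold. Short cures leave most DMA unreacted, making cold washing a sensible, though unproven, addition.

For myoblasts, minimise DMA and cure promptly. Divide one batch, with equal timing, among the usual routine and 4 °C cures followed by either cold or warm washing. Measure stiffness, which chilling sometimes raises. Adopt the cold steps that improve day-two survival, and judge the scaffold using that procedure.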